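A hasty reader would call JA-Ile inactive on learning that spraying it barely restores fertility to plants lacking the hormone jasmonate. Yet JA-Ile is the active hormone itself. It possibly fails to reach the anthers, which are enclosed in buds when they need it. Any test that delivers a substance from outside examines both its activity and its ability to get in, and a failure cannot tell you which was missing.

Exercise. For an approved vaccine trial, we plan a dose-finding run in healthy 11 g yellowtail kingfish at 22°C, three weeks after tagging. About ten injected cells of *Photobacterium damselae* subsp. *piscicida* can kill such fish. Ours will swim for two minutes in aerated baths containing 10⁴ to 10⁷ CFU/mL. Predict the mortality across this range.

Solution. An agent of known potency is again being applied to a closed surface, where potency counts for little unless some gets through. The bacterium matches the hormone, and the skin, healed since tagging, matches the bud. Deaths should therefore fall short of what injection suggests, inviting the false conclusion that the culture is weak or the fish immune.

The size of the shortfall has to be learned from kingfish themselves. Expect low mortality with no consistent trend, even at 10⁷ CFU/mL, probably because skin and mucus restrict entry. Another dilution series is unlikely to improve matters. To obtain a dose response, get approval to give each anesthetized fish a single 1–2 mm tail cut just before its bath. Use about 20 fish per concentration in two tanks, and select the concentration giving 60–80% mortality. In the trial itself, house marked vaccinated and control fish together, since the infection seldom passes to uninjured tankmates, but keep wounded, sterile-bath controls in shared and separate water because cut fish may catch it more readily.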